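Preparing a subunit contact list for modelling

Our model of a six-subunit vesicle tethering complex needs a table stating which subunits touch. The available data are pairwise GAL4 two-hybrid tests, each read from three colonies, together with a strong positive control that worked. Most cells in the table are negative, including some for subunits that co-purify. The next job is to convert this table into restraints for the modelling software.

Genuine partners sometimes trigger reporters in only 5–20% of colonies, so three failures cannot exclude a contact.

1. Retest each negative pair as 100 unpooled patches, because rare responders need large samples.
2. Match that number for both empty-vector controls to establish background.
3. Enter contacts whose positive fraction exceeds background in independent transformations, since real pairs can fail in most patches.
4. Leave zeros unrestrained, because 0/100 still permits about 3% responding.
5. Check infrequent positives by pull-down, as this behaviour is sparsely documented.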